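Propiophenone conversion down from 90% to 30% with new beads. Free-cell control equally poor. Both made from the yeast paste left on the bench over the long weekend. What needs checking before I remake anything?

Check the yeast first, because it has very probably deteriorated over the weekend. The free cells are just as poor as the beads, so there is no reason to change your bead recipe. Wet paste at room temperature uses up its reserves, starts to autolyse and readily grows bacteria, all of which undermine the cofactor regeneration that the reduction needs.

The deciding test is a small free-cell reaction with fresh yeast beside one with the old paste. Use the same wet weight, buffer, cosubstrate and propiophenone stock, and sample after a few hours and at your usual endpoint. If fresh yeast returns to about 90%, you have confirmed the cause and cleared the other reagents in one experiment.

While that runs, you can stain both samples with methylene blue and look under the microscope. Dead cells stain blue, and a good batch should be around 90% unstained or better. Numerous bacteria or a runny, foul paste also point to spoilage. Starved cells can be alive and still reduce poorly, so trust the reaction over the stain.

If fresh yeast also gives about 30%, look at what the reactions share. Make fresh cosubstrate solution and check the pH at both the start and the end. Then verify the ketone and cosolvent concentrations, since too much of either inhibits the cells. Finally, take a known mixture of propiophenone and its alcohol through your extraction and analysis to make sure the low number is real.

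Once fresh cells perform, make the beads from that same batch and discard the old paste and beads. Adding extra spoiled yeast is a poor rescue, because contaminants can change the enantiomeric excess. In future, keep paste covered at 4 °C and use it within a few days of harvest.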